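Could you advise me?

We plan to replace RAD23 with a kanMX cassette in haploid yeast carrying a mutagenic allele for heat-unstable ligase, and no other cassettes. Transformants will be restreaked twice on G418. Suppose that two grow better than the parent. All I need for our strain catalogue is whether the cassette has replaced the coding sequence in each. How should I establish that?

You might fear that the cassette will recombine into an older one, but your parent has none. More striking is that sick cells are being propagated, which lets variants with a lighter burden take over. In ligase mutants, two independent isolates can both regain the protein, possibly through suppressors, making a deletion seem beneficial.

That may well happen to yours. To mislead you, though, it needs a conclusion that rests on growth or ligase shortage, and yours concerns only the DNA at RAD23. A suppressor would neither create the correct junctions nor put back a deleted gene.

Use ordinary colony PCR. Test both junctions, each with one primer in the cassette and one outside the targeting homology. Run a third reaction within the coding sequence, with the parent as a positive control. Record the replacement as correct when both junctions have the expected size and the internal product is absent.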